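A single unreadable letter in one fly's genome can get that position struck from an entire survey. Geneticists sometimes keep only positions read successfully in nearly every individual. Unfortunately, variable positions fail most often, so the tidied data make the population look less diverse than it is.

Plant biologists face something similar when tracing a pathogen's proteins into leaf cells. Material that settles in a medium-speed spin is easily dismissed as debris. Yet it can hold most of the recoverable signal, probably because the compartments being sought are larger than expected.

In both cases, what gets left out is tied to what is being measured.

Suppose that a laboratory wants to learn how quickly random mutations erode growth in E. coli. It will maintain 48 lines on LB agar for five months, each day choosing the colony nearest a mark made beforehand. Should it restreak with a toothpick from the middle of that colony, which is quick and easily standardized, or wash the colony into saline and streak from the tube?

The toothpick is a filter too, and the untouched rim is its discarded material. A colony's edge is thought to favor fast growers, and its starved middle good survivors. Analogy cannot supply the outcome, but for this bacterium it is known: repeated center picking produces slower, more stress-tolerant lines than edge picking. Random mutation could be blamed for slowing that the picking itself favored. And whereas deleted genome positions can be restored, discarded lineages are gone.

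Because the spot touched is itself a selection, the laboratory should use the tube from the first day. Lift the whole randomly chosen colony at a fixed age, including its rim and avoiding its neighbors. Vortex it in 1 mL of phosphate-buffered saline until the clumps disappear, then promptly streak a dilution that gives isolated colonies.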